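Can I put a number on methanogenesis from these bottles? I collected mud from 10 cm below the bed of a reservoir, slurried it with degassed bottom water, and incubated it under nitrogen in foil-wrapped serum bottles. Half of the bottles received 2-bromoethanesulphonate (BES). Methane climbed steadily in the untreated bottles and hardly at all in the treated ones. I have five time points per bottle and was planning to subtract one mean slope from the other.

Your bottles hold anoxic sediment in the dark, which is the standard setting for BES. Subtraction becomes unreliable in oxygenated, illuminated water, where BES can itself stimulate methane production, possibly through photosynthetic bacteria, and so conceal inhibition. Your slurries have neither oxygen nor light, so go ahead as planned.

Fit a slope for each bottle, subtract the BES mean from the control mean, and report the difference with its confidence interval per gram of dry mud. That estimates methanogenesis, running slightly low if some methanogens escaped inhibition.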